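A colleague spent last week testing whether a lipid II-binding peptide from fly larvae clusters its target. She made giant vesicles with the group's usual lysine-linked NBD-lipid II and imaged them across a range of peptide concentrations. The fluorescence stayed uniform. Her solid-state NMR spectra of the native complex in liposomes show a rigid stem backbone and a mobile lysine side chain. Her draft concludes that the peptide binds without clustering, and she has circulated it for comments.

The rigid stem backbone is the important detail, because it suggests that the pentapeptide takes part in the complex. A side chain can keep moving while its backbone is held, so the lysine's mobility does not make it a safe place for NBD. The dye could obstruct binding or subsequent assembly, and either would leave uniform fluorescence. The conclusion is therefore premature.

She should move the label to the distal end of the undecaprenyl chain by coupling NBD-alkyne to omega-azido lipid II through copper-catalysed click chemistry. She should then repeat the titration with about 0.4 mol% probe, looking for patches that untreated vesicles lack. Comparing binding to labelled and native lipid II would help, although equal binding would not establish that assembly survives.

The draft also needs evidence obtained without dye. She can mix separately nitrogen-15- and carbon-13-labelled peptide and look for NMR transfer between them, keeping native lipid II at 0.5 mol% to limit crowding and including membranes without it. Evidence for this dye artefact is narrow, so these checks must decide whether it affects her peptide.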